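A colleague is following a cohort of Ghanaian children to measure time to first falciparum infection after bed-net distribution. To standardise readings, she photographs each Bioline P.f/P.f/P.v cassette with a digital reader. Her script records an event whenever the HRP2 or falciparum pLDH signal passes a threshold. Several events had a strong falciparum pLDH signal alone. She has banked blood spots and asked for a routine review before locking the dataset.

The event rule needs changing. A camera inherits the cassette's cross-reactions, and an isolated falciparum pLDH signal seems to be the typical result for P. malariae and P. ovale. Raising the threshold will not help, because malariae can give a very dark band.

She should make the script return "malaria positive, species unresolved" for this pattern and count a falciparum event only once the banked spot confirms it. Experience is inconsistent across laboratories, so she should also compare reader patterns with four-species PCR in her own cohort before locking anything.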